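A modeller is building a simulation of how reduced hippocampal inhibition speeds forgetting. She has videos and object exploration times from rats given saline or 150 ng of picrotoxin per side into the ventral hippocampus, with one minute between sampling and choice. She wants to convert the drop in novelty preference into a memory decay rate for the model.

A preference score arises in three stages: the rat samples an object, retains something about it, and expresses that knowledge by exploring. As an illustration, write D = E × R × P, for encoding, retention and performance, where D = (novel − familiar)/(novel + familiar).

The drug-to-saline ratio of D equals the retention ratio only if E × P is unchanged. Yet ventral picrotoxin at a nominally subconvulsive 150 ng, or even 100 ng, can reduce sampling and provoke seizure signs in most rats without added stress. Both E and P may therefore fall, and a direct fit would assign their losses to decay.

It follows that she must first compare sample exploration between treatments, score shakes, twitching, wild running and convulsions, and exclude convulsing rats. She should fit decay only if the deficit persists without milder signs or reduced sampling. Otherwise, these data cannot isolate R.

Nor can the model treat one-minute performance as independent of the hippocampus, because dorsal inactivation can impair it. Evidence varies across laboratories, so she should check both assumptions locally, using the videos and counterbalanced muscimol infusions.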